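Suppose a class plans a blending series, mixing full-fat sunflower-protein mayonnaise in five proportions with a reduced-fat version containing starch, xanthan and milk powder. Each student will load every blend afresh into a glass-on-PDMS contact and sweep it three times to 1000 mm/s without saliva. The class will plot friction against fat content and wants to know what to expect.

1. Should every sweep give the same plot?

Do not count on it. Friction can fall with each sweep, proportionally more in reduced-fat samples, so later plots can be flatter.

2. Why not discard sweep one, or pool all three?

Discarding it can nearly erase the full-fat advantage, and pooling dilutes it. Consecutive sweeps have different histories and are not independent replicates.

3. How should the class combine its data?

For each blend and speed, average matching sweep numbers across the students' loadings. Draw all three plots, and keep them separate unless they agree within replicate scatter.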